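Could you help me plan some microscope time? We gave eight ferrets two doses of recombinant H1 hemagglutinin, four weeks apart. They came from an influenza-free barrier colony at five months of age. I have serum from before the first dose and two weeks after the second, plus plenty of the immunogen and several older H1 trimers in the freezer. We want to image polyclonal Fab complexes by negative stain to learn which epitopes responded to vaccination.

Use the immunogen and leave the older trimers in the freezer. Older strains earn their place when subjects were primed by a related antigen, because vaccination can then recall antibodies whose Fabs hold the earlier strain well but bind the vaccine too weakly to be imaged. Your ferrets came from an influenza-free colony, and both doses contained the same protein. The antigen that primed them is therefore the one you already plan to use.

Digest IgG from both bleeds, and incubate about 500 µg of each Fab/Fc digest with 10 µg of immunogen for 16–20 hours at room temperature. Run size exclusion and stain promptly at about 20 µg/mL, keeping the timing consistent. Aim for 100,000–400,000 particles per complex, read occupancy from side views, and use three-dimensional classification to separate adjacent sites.

Then report the epitopes that appear after immunization in each animal. Particle counts depend on affinity as well as abundance, so do not present them as titers, and describe any site you do not see as undetected.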